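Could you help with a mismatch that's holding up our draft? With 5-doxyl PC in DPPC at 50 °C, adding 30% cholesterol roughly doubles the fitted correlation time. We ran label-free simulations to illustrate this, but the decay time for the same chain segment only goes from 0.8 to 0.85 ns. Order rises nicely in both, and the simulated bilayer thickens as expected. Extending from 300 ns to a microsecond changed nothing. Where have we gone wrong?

Probably nowhere. In fluid DPPC, cholesterol can slow the bulky nitroxide at carbon 5 while barely changing the native segment's correlation time, even as both gain order. The segment explores a narrower range, which shortens its decay, but diffuses more slowly, and the two effects can roughly cancel. Your longer run makes poor sampling unlikely. This pattern may not hold for every system or force field, so confirm it in yours.

I'd check three things, starting with data you already have.

- Compare matching axes. Use the cross product of the two C–H bonds at sn-2 carbon 5, since a single C–H bond behaves differently. Calculate the second-rank correlation function, check that it reaches its S² plateau, and fit two exponentials above that. Report order and the amplitude-weighted time separately. A vector spanning several upper-chain carbons can also reveal slower tilting.

- The EPR fit may be counting order as slowing, especially if you used a linewidth formula or an isotropic model. Refit with MOMD, then hold the rate at its cholesterol-free value and let order vary. If the fit is about as good, the doubling isn't established.

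- Test the probe's extra slowdown directly. Simulate 5-doxyl PCs in each bilayer, adding probes until the calculated spectra converge, and fit them exactly as you did the measurements. Comparing labelled and unlabelled chains in the same box then isolates the label's effect. Use the cross product of the two N–C bonds as the probe's axis.

If the labelled simulation also misses the spectra, look at the probe parameters and force field, since correct order and thickness don't guarantee correct rates. Matching spectra validate only the probe's motion, so published deuterium or carbon-13 relaxation data at similar compositions are the best independent test of your unlabelled runs.

You needn't hold the draft for new simulations, but drop any claim that the lipids themselves slow twofold. Report that both methods show increased order, attribute the longer correlation time to the probe if it survives refitting, and state that the simulated native segment's decay time changes little. Leave the cause of the probe's extra slowdown open.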